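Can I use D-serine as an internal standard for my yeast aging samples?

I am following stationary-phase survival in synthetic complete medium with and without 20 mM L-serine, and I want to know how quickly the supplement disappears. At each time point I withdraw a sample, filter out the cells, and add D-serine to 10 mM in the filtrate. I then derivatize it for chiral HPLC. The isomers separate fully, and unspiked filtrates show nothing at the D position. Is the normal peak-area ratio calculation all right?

Build a calibration curve of L/D peak-area ratio against L/D concentration ratio, putting the standards through exactly the same preparation as your samples. That does most for your accuracy, and with it the normal calculation is fine.

The reason to hesitate over D-serine in aging work is that living yeast exposed to around 10 to 30 mM can survive longer, despite being unable to use it in place of L-serine. That matters when a D-treated flask serves as the survival baseline. Yours goes in after filtration, so it never meets the cells, and your survival baseline is an unsupplemented culture.

Here is the whole procedure.

1. Prepare L-serine standards in serine-free medium, from zero to above your starting concentration. Remember that complete medium may contribute some serine of its own.

2. Spike standards and filtrates with identical volumes of the same D-serine stock. Dilute them equally so that the derivatizing reagent is in excess and both peaks fall within the detector's linear range.

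3. Derivatize with consistent timing, inject, and fit the line: area ratio = slope × concentration ratio + intercept.

4. For each sample, calculate L-serine in the spiked filtrate as 10 mM × (area ratio − intercept) / slope.

5. Multiply by the spiked volume divided by the original filtrate volume to recover the concentration in the culture medium.

6. Include a blank and a midrange check standard in each batch. Report very small peaks as below the quantification limit.

7. Plot concentration against time for each flask, then summarize across independent cultures. If the flasks lose appreciable water over the experiment, correct for evaporation.

Describe the result as loss of L-serine from the medium, since that is what you measured. You can set it beside your existing survival curves without adding any D-serine cultures.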